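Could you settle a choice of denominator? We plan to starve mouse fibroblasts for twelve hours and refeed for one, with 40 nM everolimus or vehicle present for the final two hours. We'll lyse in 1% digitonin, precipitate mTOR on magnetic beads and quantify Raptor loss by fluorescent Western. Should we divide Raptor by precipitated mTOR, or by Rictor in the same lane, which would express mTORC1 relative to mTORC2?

Your second option assumes that a complex whose signaling is spared will also come through purification unchanged. Those are separate properties. Phosphorylation of a substrate is the net result of kinase activity, phosphatases and feedback, while a pull-down counts whatever stays attached through extraction. A drug can look selective by one measure and unselective by the other.

Here, Rictor's reputation for stability rests on phospho-AKT, yet you would be relying on its recovery on beads. If that falls, dividing by it will understate the Raptor loss. Should both partners fall equally, you would conclude that everolimus had done nothing.

Under your conditions, two hours of everolimus does lower Rictor as well as Raptor in mTOR precipitates, while AKT S473 phosphorylation holds steady. Nobody yet knows why.

So use precipitated mTOR. Calculate Raptor/mTOR with drug, divide by Raptor/mTOR with vehicle, and do the same separately for Rictor. Collect at least four matched biological replicates, since one blot can miss a modest change, and probe the same lysates for phospho-S6 and phospho-AKT. Add a starved sample too, because refeeding itself raises Rictor recovery by roughly 30%, and you will want to tell a blocked rise from a loss of existing association. If Rictor drops while phospho-AKT stays level, report reduced recoverable association of Rictor with mTOR.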